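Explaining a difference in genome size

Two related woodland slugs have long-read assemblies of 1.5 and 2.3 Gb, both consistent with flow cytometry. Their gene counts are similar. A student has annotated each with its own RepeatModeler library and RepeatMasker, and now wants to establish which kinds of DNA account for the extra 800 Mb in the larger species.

Subtracting one RepeatMasker table from the other is customary, but both may omit long satellite arrays, potentially hundreds of megabases. These escape interspersed-element discovery and short-unit tandem searches alike.

For each species, hardmask interspersed repeats in a copy, run Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`), and merge its intervals with RepeatMasker's. Use that union for totals and softmasking, and compare the added tandem megabases separately. No general correction factor is established. Before crediting a transposon class, try a second pipeline, because class shares can differ despite matching interspersed totals.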